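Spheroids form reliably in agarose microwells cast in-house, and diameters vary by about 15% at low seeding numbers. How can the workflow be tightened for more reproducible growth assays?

I'd start by seeding more cells per microwell and normalizing each spheroid to its own starting size. Random loading gives a cell number CV of one over the square root of the mean, and diameter CV is about a third of that. This predicts roughly 7% at 25 cells and 3% at 100, so unless you're seeding around ten or fewer, a 15% CV suggests additional variation you can remove.

1. Start with a true single-cell suspension, since clumps are the likeliest cause. Harvest at consistent confluence, use a 40 µm strainer, count twice and aim for over 90% viability.
2. Load evenly. Use 100 to 200 cells per microwell if the biology allows, remix before every gel and keep the loading volume fixed. Allow 15 to 30 minutes of settling on a level surface before gently adding medium. Gels cast in plates can instead be spun at about 100 g for three minutes.
3. Standardize casting. Use a fixed volume of fully dissolved 2% agarose, avoid repeated reheating, and reject gels with bubbles or torn wells. Equilibrate in medium before seeding. Removing even a polished or coated mold can leave rough walls that trap cells for days, so well-formed spheroids may start with fewer cells than you seeded.
4. Limit evaporation with PBS in the outer wells, and make gentle half-medium changes on a fixed schedule.
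5. Take a baseline after compaction, usually at 48 to 72 hours. Apply a preset size window, such as within 10% of the median diameter, before assigning treatments.
6. Track individual spheroids with fixed imaging and segmentation settings. Derive volume from projected area and compare growth rates. Average within each gel, since those spheroids share medium, and repeat on three separate days.

To find your main source quickly, image a few gels just after settling and again at baseline. Scattered oversized spheroids suggest clumps, a gradient suggests uneven loading, and the same bad positions in every gel implicate the mold. Differences between whole gels point to mixing or casting. Also focus from rim to bottom in several wells per batch and count any cells stranded on the walls.

A diameter CV of 5 to 10% is a reasonable target. If you need very low cell numbers, sorting exact counts into round-bottom ultra-low attachment plates avoids random loading altogether. If wall losses are large or variable, use those plates or try setting agarose in 96-well plates under a fine jet of filtered air, which leaves a smooth cavity without demolding.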